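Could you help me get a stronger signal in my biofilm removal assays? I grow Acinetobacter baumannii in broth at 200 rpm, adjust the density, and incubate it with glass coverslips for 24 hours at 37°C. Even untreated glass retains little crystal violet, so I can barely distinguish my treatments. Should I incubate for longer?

Take the starter off the shaker first. In this species, a static starter gives much more biofilm on glass at 24 hours, and adjusting the density does not erase that history. Grow a fresh colony in low-salt LB for about 24 hours at 37°C without agitation. Mix only at harvest, dilute promptly to an OD600 of 0.05, and set up your coverslips as before. The size of the gain is uncertain, so compare at least three independent static starters with shaken ones matched for age and inoculum OD.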